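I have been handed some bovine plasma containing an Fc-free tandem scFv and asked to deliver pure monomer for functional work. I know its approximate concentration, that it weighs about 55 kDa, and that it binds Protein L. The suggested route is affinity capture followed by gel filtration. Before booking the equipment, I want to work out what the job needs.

The charts say bovine immunoglobulin won't bind, but plasma has so much IgG that even slight retention matters. My product's lack of an Fc gives me a way out, since Protein G should trap IgG and let the fragment go. Protein A is riskier because it can bind VH3 fragments.

I'll precipitate with half-saturated ammonium sulfate, redissolve, capture on Protein L, and move the neutralized eluate into PBS at pH 7.2. Then I'll collect the Protein G flow-through. ELISAs will give me product recovery and IgG removal, the latter being one minus the fraction of IgG mass remaining.

What could survive? Albumin–product complexes should mostly leave Superdex 200 early, so I'll reject the dimer shoulder. Bovine kappa material worries me more because, at around 50 kDa, it follows monomer. I'll silver-stain roughly 500 ng per fraction on nonreducing 8% gels, see whether reduction sends the suspect band to 25 kDa, and blot for albumin and product before pooling.

The evidence for this pattern is narrow, so my own fractions must decide what I keep.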